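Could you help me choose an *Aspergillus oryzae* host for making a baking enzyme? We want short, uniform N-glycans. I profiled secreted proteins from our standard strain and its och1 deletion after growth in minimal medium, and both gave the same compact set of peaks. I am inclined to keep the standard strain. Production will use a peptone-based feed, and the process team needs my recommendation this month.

Hold the recommendation until you have compared the hosts in the production feed. Your profiles describe only minimal medium, where Och1 may be idle. In *A. fumigatus*, its products are undetectable in minimal medium but appear in Sabouraud broth, probably through a change in expression. The trigger is unknown, and you will need to test whether your species behaves similarly.

Grow both hosts in the feed, Sabouraud and minimal medium, together with a deletion strain expressing och1 constitutively. Give every strain the same medium batches, and carry sterile medium through the whole preparation to reveal foreign glycans. Examine total secreted protein for glycans extending well past Man9. Attribute a peak to Och1 if the standard host has it, the deletion and blank lack it, and complementation restores it. Verify outer chains with mass spectrometry and mannosidase digestion.

If those chains appear in the feed, favour the deletion host. If only constitutive expression produces them, the standard host may serve, although a feed change could activate the pathway. Finally, check the purified baking enzyme under production conditions.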